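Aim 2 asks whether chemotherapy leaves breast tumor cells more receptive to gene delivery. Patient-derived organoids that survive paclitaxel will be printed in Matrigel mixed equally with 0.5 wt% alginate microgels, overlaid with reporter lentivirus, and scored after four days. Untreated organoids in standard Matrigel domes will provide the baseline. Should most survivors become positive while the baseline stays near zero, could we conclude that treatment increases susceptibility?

Reviewer's comment: The two groups sit in different materials, which are treated as equivalent because they share an ingredient. Whenever a reagent must cross something to reach a cell, the readout combines access with the cell's response, and adding a second component can change access greatly.

Here the microgels accompany the paclitaxel history, so any improvement in delivery would be credited to the drug. The proposed result could appear even if treatment did nothing.

In fact, it is the result to expect from the matrices alone. Set Matrigel permits almost no lentiviral labeling, whereas this 1:1 composite allows close to 90% of breast cancer organoids to become positive. The vector probably reaches them more easily, although the reason is unsettled and the tight mesh of conventional alginate is no guide.

Please put both groups in the same composite, at the same shallow depth. Use a dose series, since a baseline near 90% leaves little room for an increase, and score labeled cells within each organoid. Test susceptibility itself by transducing treated and untreated cells in suspension, before either meets a gel.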